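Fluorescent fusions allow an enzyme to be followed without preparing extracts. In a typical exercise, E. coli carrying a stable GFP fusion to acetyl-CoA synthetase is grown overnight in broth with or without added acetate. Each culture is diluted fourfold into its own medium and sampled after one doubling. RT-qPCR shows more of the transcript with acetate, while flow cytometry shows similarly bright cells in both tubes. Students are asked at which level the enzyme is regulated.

Answering "translation" wrongly assumes that the fluorescence was made during the experiment. Transcripts last minutes, but a stable fusion is lost mainly by dilution, and after one doubling half the biomass is inherited.

Separate overnight media do not equalize that inheritance. Untreated cells can excrete acetate and later induce this very enzyme, possibly ending with more than treated cells that have exhausted their supplement. The affected genes need not include any classic stationary-phase marker.

Run both overnights through the cytometer. Divide their background-corrected signals by that of steadily growing untreated cells to obtain T (treated) and C (control). With f as starting density over harvest density and r as the mRNA ratio, assumed constant, the expected fluorescence ratio is [fT + (1 − f)r] / [fC + (1 − f)]. For illustration, f = 0.5, r = 4, T = 3 and C = 6 give exactly 1 with no translational control.

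Then repeat using precultures kept exponential. Regulation after transcription becomes the better answer if the gap survives extensive dilution or the measured inocula cannot explain it.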